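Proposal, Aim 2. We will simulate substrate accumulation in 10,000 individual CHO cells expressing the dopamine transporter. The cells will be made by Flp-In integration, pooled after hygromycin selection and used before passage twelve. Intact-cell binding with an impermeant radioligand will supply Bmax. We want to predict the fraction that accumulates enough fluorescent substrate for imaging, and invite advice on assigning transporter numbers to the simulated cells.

Reviewer's comment. This aim predicts the behaviour of individuals from a measurement on their sum, in a population selected for a different trait. Passing that selection doesn't make its members alike in other respects, and the sum reads the same whether everyone contributes equally or a few contribute everything.

Here the cells are selected for resistance, and binding adds up their transporters. If many have none and the average is enough for imaging, giving each the average will predict too many fluorescent cells and too slow an uptake in those that do fill.

A shared integration site is no assurance of clone-like expression. Some receptors express uniformly in Flp-In pools, but a difficult GPCR can range from undetectable to very high, for unknown reasons. For this transporter that is only a suspicion, so I would ask for a direct check. Stain chilled live cells through an extracellular epitope and run flow cytometry, setting the threshold with parental CHO cells. Calculate the mean as M = 0.602 × Bmax × P, with Bmax in fmol/mg and P in picograms of protein per cell. Then draw the simulated cells from the background-corrected intensities, scaled to average M.

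Until those data exist, treat the shape as unknown. Hold M fixed, and run the narrow case beside trial mixtures with 25% and 50% negative cells and coefficients of variation from 0.35 to 1.5 among expressers.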